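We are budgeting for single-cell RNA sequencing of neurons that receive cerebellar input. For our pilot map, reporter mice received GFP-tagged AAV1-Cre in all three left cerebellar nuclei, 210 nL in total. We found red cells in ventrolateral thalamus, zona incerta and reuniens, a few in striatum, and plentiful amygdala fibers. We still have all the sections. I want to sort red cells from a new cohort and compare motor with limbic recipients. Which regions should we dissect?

First establish whose recipients those cells are. Reuniens cells together with amygdala fibers suggest that virus infected the parabrachial nucleus, probably by flowing along the superior cerebellar peduncle. This can happen in every mouse despite tidy injection sites. Minimal Cre turns the reporter fully on, so the sorter would collect parabrachial recipients as readily as cerebellar ones.

1. In the pilot sections, track the left peduncle forward and survey all of the parabrachial nucleus, including the external lateral part. Look for spread around the cerebellar nuclei and into the vestibular and cochlear nuclei.
2. Judge infection by nuclear GFP, because real cerebellar input also turns parabrachial cells red. Using one exposure, photograph these cells, the injection core and ventrolateral thalamus. Nuclei approaching core brightness were probably infected directly.
3. Score reuniens cells, ipsilateral central and basomedial amygdala fibers, and any suprachiasmatic cells, which are a less certain warning.
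4. Drop brains with substantial parabrachial infection or robust labeling of its outputs. Log trace infection in the others and ask whether each surprising target varies with it.
5. Check each candidate against conventional tracing. Regions with known parabrachial input but no established input from the injected nuclei stay unresolved until confirmed independently, for example retrogradely.
6. Leave out the stray striatal cells. Like occasional cortical cells, they may reflect passage across two synapses. Any area postrema label may come from virus in the blood.
7. For the new cohort, use smaller volumes placed dorsally, accepting that some real targets will be missed. Fix each hindbrain and screen it before pooling that animal's material or data.

The evidence for this leak is qualitative, with no validated safe volume or exclusion cutoff, so smaller injections still need screening.

Budget now for ventrolateral thalamus and zona incerta, which are established targets. Hold the limbic comparison until its cerebellar origin is confirmed.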